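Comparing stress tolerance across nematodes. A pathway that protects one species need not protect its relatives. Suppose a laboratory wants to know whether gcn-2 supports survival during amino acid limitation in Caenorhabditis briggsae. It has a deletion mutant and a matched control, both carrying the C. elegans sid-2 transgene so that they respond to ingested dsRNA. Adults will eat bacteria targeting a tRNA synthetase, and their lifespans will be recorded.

The most consequential choice is how strongly to silence the synthetase. Routine protocols aim for maximal depletion, but a protective response can probably compensate only while some essential activity remains. Beyond that point, both genotypes die early, and a conserved pathway can appear to have lost its role.

Begin by feeding control animals, from late L4, cultures induced with 0.1, 0.25 or 1 mM IPTG. Standardize bacterial density and induction time, and start with the same concentration in the agar as in the culture. Look for a lifespan reduction of roughly 15–20%, since one near 40% can conceal a mutant's weakness. These guides derive from sparse C. elegans evidence, so test two doses in the main experiment. Each new clone needs its own pilot, because some remain severe even at 0.25 mM.

Assay both genotypes with equally induced empty-vector controls, and verify comparable silencing by qRT-PCR. Use a log-rank test on the treated groups, then compare fractional losses, defined as 1 − (treated mean lifespan / vector mean lifespan). A larger loss in the mutant indicates protection by the gene.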